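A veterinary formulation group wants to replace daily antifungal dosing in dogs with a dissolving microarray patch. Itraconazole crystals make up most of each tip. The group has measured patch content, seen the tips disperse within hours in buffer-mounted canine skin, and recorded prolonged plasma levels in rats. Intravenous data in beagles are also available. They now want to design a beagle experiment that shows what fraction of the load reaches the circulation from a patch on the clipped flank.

Begin by following the loaded dose, D. After a wear time t, an amount R is recovered from the patch, dressing and surface wipes. An amount L is lost unmeasured. Of the drug deposited, S remains in the skin at the end and A is absorbed. Neglecting local breakdown,

D = R + L + S + A.

Thus D − R only sets an upper bound on A.

Next, a tip becomes a depot only if it penetrates, hydrates and separates. Let p be the fraction inserted, s(t) the fraction of that released before removal, and b the fraction subsequently absorbed. Approximately,

A = D × p × s(t) × b.

Borrowing the rat schedule and allowing for poorer insertion adjusts p while assuming that s(t) stays the same. Yet s(t) can be close to zero. Tips dominated by poorly soluble drug can need days in living minipig skin, even when soaked skin releases them in hours. Scarce water is the suspected reason, and a dog's flank also lacks eccrine sweating. The evidence is slight and does not establish the timing for dogs, so it must be measured in live beagles.

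The procedure follows from these terms.

1. To find where s(t) plateaus, apply the finished patch and dressing for 24 hours, 48 hours and a longer interval.
2. To distinguish low p from low s(t), image insertion in vivo if feasible and examine removed tips microscopically.
3. Assay patches, dressings and wipes for R, and site biopsies for S.
4. To detect a depot, draw plasma just before removal, closely afterward, daily for seven days and then weekly. The assay should accommodate delivery from under 1% to around 60%. A decline as fast as the intravenous one suggests little depot.
5. With linear kinetics, A equals clearance times the area under the plasma curve, AUC. Hence F = A / D = (patch AUC / D) / (intravenous AUC / intravenous dose).
6. Report F at the briefest tolerated wear for which the tips have disappeared, R has stopped decreasing and exposure outlasts removal.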